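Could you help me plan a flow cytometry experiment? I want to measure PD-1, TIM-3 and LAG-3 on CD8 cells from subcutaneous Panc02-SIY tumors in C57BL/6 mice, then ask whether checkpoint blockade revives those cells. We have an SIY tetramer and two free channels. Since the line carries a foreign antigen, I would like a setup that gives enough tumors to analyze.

A quick analysis could mistake an infiltrate shaped by your engraftment method for an ordinary exhausted one, and then blame the drug for a poor response.

For at least one pancreatic line with a model antigen, a single anti-CD8 dose at inoculation gives tumors in all mice, and they grow faster. Some three weeks later, CD8 cells are plentiful in the tumor and display exhaustion-associated markers. However, the initial CD8 response has been sacrificed.

In certain models, interrupting immunity at implantation stops radiation plus anti-CTLA4 from curing tumors later. CD40L blockade does this and eliminates CD103-positive tumor-specific cells, while antigen-specific numbers look normal. Anti-CD8 does it when therapy begins before counts recover. Whether it still does at three weeks is an open question, so proceed as follows.

1. Check take in unmanipulated mice. If it is reliable, skip depletion.
2. Otherwise, pilot 200 µg of validated depleting anti-CD8 against an isotype control. Give it once, intraperitoneally, on the day you inject 2.5–5 million cells.
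3. Record take, and count blood CD8 cells around day 3 and weekly afterward.
4. Continue if take improves and counts fall, then come close to control levels by your start date. If not, pause and reconsider antibody, dose and interval within humane endpoints.
5. Harvest or treat at about three weeks, which is a practical interval that has not been optimized.
6. Give the same checkpoint blockade to undepleted mice, however good the counts look. Match on tumor size, and keep untreated animals in both groups.
7. Stain tetramer-positive CD8 cells from both groups' tumors for CD103, a residency marker.

Put CD103 in one of your free channels, and inoculate enough undepleted mice that your verdict on the drug never rests on depleted animals alone.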